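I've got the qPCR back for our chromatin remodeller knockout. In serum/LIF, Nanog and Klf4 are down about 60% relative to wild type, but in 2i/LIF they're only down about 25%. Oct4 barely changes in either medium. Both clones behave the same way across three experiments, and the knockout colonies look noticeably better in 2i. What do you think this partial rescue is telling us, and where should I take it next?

My best bet is that the remodeller helps cells withstand differentiation signals, and that 2i removes much of that pressure. Oct4 persists during early exit from the naive state, so its stability fits. The remaining 25% could reflect a direct requirement, although 2i may also simply select against differentiating cells. Don't call that remainder ERK-independent yet, because CHIR99021 can let phospho-ERK return from about eight hours after feeding despite MEK inhibition. This may not hold in every lab, so check your cells.

I'd take it in this order:

1. Stain for Nanog, Klf4 and Oct4 in both media. More Nanog-low, Oct4-positive cells would suggest an unstable naive state, while a shift of the whole population would favour reduced transcription. Run Otx2, Fgf5 and Esrrb on your existing cDNA too.
2. Add 1 µM PD0325901 or 3 µM CHIR99021 separately to serum/LIF. Rescue by the former points towards FGF/ERK, and by the latter towards Tcf7l1 repression. Include both together, since your basal media may differ. Blot phospho-ERK and total ERK at 1, 8 and 24 hours after feeding, and judge ERK dependence from PD0325901 alone, provided suppression holds.
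3. Plate about 600 cells per six-well-plate well in each medium and score alkaline phosphatase after six days, to see whether self-renewal suffers. Replating into 2i/LIF after 24 to 72 hours of withdrawal tests for faster exit.
4. Re-express the remodeller, ideally alongside an ATPase-dead version, to establish causality.

For mechanism, do ATAC-seq and remodeller CUT&RUN in 2i/LIF, where differences in cell composition will mislead you least. If it binds the affected enhancers, a degron is the best test of direct regulation.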